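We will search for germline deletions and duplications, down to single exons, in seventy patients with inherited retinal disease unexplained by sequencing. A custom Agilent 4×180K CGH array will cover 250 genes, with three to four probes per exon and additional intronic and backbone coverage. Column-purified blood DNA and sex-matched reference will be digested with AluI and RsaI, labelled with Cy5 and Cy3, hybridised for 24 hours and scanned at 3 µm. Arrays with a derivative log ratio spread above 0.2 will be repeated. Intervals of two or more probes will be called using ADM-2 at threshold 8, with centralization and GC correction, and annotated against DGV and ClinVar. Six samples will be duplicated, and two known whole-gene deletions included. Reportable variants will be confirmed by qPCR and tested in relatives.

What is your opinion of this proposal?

The demanding target here is a heterozygous change covered by only three or four probes. Column-purified blood DNA should label well, sex matching protects interpretation of X-linked genes, and GC correction addresses waviness. Ozone can degrade Cy5, but serious damage should appear in array quality measures. False positives are largely contained by qPCR, so missed variants matter most.

AluI and RsaI fragment the DNA for labelling, but they also cut any probe target containing AGCT or GTAC. As a rough estimate, a third of unselected 60-base targets contain one of these sites. Catalogue probes can be chosen to avoid them, whereas custom probes squeezed into small exons have little freedom, and overlapping probes may share a site. Cutting both patient and reference DNA weakens the signal and can pull ratios towards zero. An exon could thus lose most of its useful probes while the array still passes its overall noise limit.

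The calling threshold adds to this risk. An ADM-2 score behaves roughly like the mean log ratio multiplied by the square root of the probe count and divided by the noise. At a spread of 0.2, an ideal three-probe deletion scores about 8.7, falling to about 7 with two probes. A four-probe duplication scores only about 6. Cleaner arrays would do better, but a threshold of 8 could reject real events despite the two-probe rule. Whole-gene deletions span enough probes to conceal both weaknesses, duplicates can agree on a miss, and qPCR never examines uncalled exons.

The proposal should proceed with two changes. First, replace digestion with controlled heat fragmentation of both patient and reference DNA, unless the exon probes are verified to be free of both sites. Second, set the calling threshold using known single-exon deletions and duplications before running the cohort. As written, it is quite likely to underdetect the smallest variants, especially duplications, although the size of that loss depends on actual probe placement and noise.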